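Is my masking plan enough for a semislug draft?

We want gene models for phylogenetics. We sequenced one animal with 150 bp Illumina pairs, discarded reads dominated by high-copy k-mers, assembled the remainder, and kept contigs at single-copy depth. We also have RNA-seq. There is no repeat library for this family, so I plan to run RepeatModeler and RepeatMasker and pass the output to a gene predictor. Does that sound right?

Long satellite arrays can slip past those two programs when an assembly actually contains them, as large long-read assemblies often do. Library building targets interspersed elements, and the built-in tandem search targets short units. In that setting, you would hardmask interspersed hits, run Tandem Repeats Finder separately, and include its intervals in the total and the softmask.

You, however, removed high-copy reads before assembling and retained only single-copy contigs. Abundant satellites were discarded along the way, and your short reads would not have reconstructed long arrays anyway. Your plan suits this draft, so go ahead as follows.

1. Build a database from the retained contigs and run RepeatModeler with LTR discovery enabled. Older, diverged transposon copies can survive your filters, although you should expect few intact elements.

2. Add curated Dfam families for your clade. They may recognize fragments too scarce in the draft to yield a family of their own.

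3. Run RepeatMasker with the combined library and `-xsmall`. This writes repeats in lowercase, including ordinary microsatellites and low-complexity sequence.

4. Check the taxonomy of unusually long contigs with almost no repeats. Bacterial sequence can pass a depth filter by chance, and you do not want its genes in your trees.

5. Align the RNA-seq and confirm that supported coding exons are mostly unmasked. If many are covered, look for host gene families in the library.

6. Give the softmasked contigs and transcript alignments to your predictor.

If you publish a masked percentage, divide the nonoverlapping masked length by the retained assembly length and describe it as a property of the filtered draft. It does not estimate the animal's genomic repeat content. Name the pipeline alongside any class breakdown, since those assignments vary with the software.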